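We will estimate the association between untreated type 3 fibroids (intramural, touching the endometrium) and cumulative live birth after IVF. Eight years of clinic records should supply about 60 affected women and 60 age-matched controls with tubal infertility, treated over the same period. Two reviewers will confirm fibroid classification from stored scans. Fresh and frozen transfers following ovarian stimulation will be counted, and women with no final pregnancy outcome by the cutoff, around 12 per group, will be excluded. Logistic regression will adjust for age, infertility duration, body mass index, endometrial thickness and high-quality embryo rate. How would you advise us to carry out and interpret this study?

The detail that stands out is the exclusion of about a fifth of the women for lacking a final outcome. Such women often have had failed transfers and still have embryos stored, so removing them can inflate cumulative live birth rates. To seriously distort the comparison, however, exclusion would have to select differently in the two groups. Both were treated over the same period and lose similar numbers, so the association is probably affected much less than the absolute rates. Tabulate the reasons for exclusion, and repeat the analysis counting these women as having no live birth.

The design is reasonable. Define the outcome as at least one live birth from one retrieval and all its transfers, blind the scan reviewers to outcome, and check that controls have no fibroids or untreated hydrosalpinx. Endometrial thickness may be one route by which a fibroid acts, so present models with and without it. With about 96 women and at most 48 in the rarer outcome category, keep the model small and prespecified.

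Report each group's rate, the absolute difference and the adjusted odds ratio with confidence intervals. The interval on the difference will be roughly 20 percentage points either way, so only a large effect will be clear. A substantially lower rate would support an association between type 3 fibroids and poorer IVF outcome, while a nonsignificant result would leave moderate harm possible. Whether removal helps would need a treatment study.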